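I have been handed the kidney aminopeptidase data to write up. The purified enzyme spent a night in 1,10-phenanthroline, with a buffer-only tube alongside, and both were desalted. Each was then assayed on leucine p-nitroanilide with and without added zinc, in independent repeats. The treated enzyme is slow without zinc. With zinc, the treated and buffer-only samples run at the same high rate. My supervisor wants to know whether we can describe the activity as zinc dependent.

The natural move is to read loss followed by rescue as evidence of zinc dependence. Is there any reason not to?

I would hesitate if the chelator had left the enzyme unable to recover. That can happen to the collagenase T peptidase domain, which stays impaired after overnight phenanthroline whether it gets zinc, calcium or both, yet recovers from EDTA when given the pair. Reports vary between labs, so reversibility needs checking for each enzyme. The check is whether treated enzyme with metal catches up with mock enzyme given the same metal.

Ours does. Because the buffer-only sample also received zinc, I am not flattering the recovery with a zinc-starved reference. Phenanthroline has caused no detectable lasting loss, and I have no reason to repeat the work with EDTA.

I will divide each rate by that of the zinc-supplemented control, plot all four conditions with their scatter, and write that the enzyme is reversibly inactivated by phenanthroline and reactivated by zinc, which supports zinc dependence.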